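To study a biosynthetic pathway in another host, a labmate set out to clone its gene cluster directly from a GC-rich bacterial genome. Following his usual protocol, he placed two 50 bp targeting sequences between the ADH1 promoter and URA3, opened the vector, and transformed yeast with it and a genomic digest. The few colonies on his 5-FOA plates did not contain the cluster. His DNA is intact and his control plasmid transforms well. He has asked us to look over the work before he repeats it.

He should rebuild the vector with roughly 1 kb of homology on each side of the complete promoter–URA3 cassette. Given his controls, weak recombination through the short sequences is the likely obstacle. Lengthening them where they sit would break the counter-selection, since that space accepts only around 130 bp, and abandoning URA3 would yield mainly empty plasmid.

Both arms must come from within the genomic restriction fragment, retain their native order and direction, and take in the outer genes' promoters. Only a short linker with a unique restriction site should separate the ADH1 promoter from URA3, and no old cassette should remain in the backbone. He should cut that site, transform as before, and select the backbone marker on 1 mg/ml 5-FOA. Cells that rejoin the ends express URA3 and die, while those that exchange the cassette for the cluster live.

Support for the design is still slim, and the effects of arm length and position have not been separated. He should therefore test even a handful of colonies for both ends and the center, then confirm by digestion.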